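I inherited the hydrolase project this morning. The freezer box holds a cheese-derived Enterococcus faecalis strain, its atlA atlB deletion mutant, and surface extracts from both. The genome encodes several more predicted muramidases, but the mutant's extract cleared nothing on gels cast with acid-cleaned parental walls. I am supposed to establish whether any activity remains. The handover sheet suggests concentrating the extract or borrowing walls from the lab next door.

Before concentrating anything, I should ask whether this substrate could show a weak enzyme at all. Fully cross-linked walls probably hang together after a little digestion. Borrowed walls would not address that, and might be recognised less well.

So my first need is a ΔponA ΔpbpF ΔpbpZ derivative of our strain. As it will be new in this background, I must check for a higher proportion of monomeric muropeptides. I will use washed, autoclaved exponential cells at 0.2% w/v.

The acid cleaning bothers me too. It removes polymers, which boosts certain enzymes and leaves others inactive. That means I need four gels, with weakened and parental cells each stripped and unstripped. The parental pair matters because the precedent is just one muramidase.

I will load overnight supernatants beside the extracts and give the gels 72 hours at 37°C in 25 mM Tris-HCl, pH 7.5, with 0.1% Triton before staining.

Any band will need mass spectrometry, a knockout, complementation and a solution assay with purified protein. If I see none, I will leave the question open.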